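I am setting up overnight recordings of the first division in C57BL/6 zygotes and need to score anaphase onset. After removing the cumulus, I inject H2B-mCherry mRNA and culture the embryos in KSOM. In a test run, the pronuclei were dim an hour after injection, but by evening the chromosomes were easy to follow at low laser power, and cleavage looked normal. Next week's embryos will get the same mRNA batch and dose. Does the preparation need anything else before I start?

Blaming the dim early frames on the zona pellucida would lead you to expose healthy embryos to acid for no expected benefit. The zona becomes a concern when mouse zygotes take up SPY555-DNA and SPY620-Actin from the medium. In that case, removing it with acid Tyrode's is reported to give much stronger staining, and exposures must be chosen again.

Your label is translated inside the embryo from injected mRNA, so it never has to cross the zona. A weak signal after one hour is expected because mCherry needs time to accumulate and mature.

Leave the embryos intact and proceed as planned. Keep the interval between injection and imaging consistent. Use the lowest illumination that shows the chromosomes clearly in identically injected embryos, and check that the metaphase plate stays below saturation. Hold those settings through the experiment, and score anaphase onset as the first frame in which the chromosome masses separate. Culture uninjected siblings alongside them to confirm that injection and imaging are not delaying cleavage.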